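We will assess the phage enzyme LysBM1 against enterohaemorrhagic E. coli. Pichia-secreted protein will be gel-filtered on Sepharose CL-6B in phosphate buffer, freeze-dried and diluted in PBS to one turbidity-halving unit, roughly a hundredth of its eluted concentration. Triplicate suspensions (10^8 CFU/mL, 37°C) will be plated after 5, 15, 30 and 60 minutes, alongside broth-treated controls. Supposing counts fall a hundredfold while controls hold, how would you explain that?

A hundredfold fall means that about 99% of the colony-forming units have disappeared within an hour, so any alternative to enzyme action must be quite potent. Carryover from the column is one candidate, since freeze-drying retains buffer salts. However, the buffer is phosphate, and the preparation ends up at roughly a hundredth of its eluted concentration. Even a 100 mM eluent would add only about 1 mM phosphate to PBS, which is harmless to E. coli. Small molecules from the Pichia culture, including any methanol, would be largely removed by gel filtration and then diluted as well.

The controls receive broth rather than PBS, which is a second difference between the groups. Yet E. coli readily survives an hour in PBS at 37°C, and the controls hold steady, so neither starvation of the treated cells nor growth of the controls explains a fall from 10^8 to 10^6 CFU/mL.

A third question is access, because the outer membrane keeps many phage lysins away from the peptidoglycan of Gram-negative bacteria. Some lysins do cross it unaided, often through cationic or amphipathic regions. The barrier is thus a reason the experiment might have shown nothing, but it does not explain away a large fall. A co-eluting yeast protein with that potency after dilution is much less likely than activity of the lytic enzyme itself.

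The best explanation is that LysBM1 kills the bacteria, most likely by reaching and hydrolysing their peptidoglycan so that they lyse osmotically. The result supports about a two-log reduction at one turbidity-halving unit under these conditions, with no meaningful contribution from the elution buffer. How the enzyme crosses the outer membrane is not established by the counts.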